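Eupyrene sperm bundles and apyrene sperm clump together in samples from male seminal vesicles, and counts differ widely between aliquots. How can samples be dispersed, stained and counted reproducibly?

Count the two types separately, since bundles settle quickly and cause much of the variation.

1. Open the vesicles in 100 µL of PBS with 0.1% BSA, remove the tissue and tease apart clumps.
2. Mix gently with a wide-bore, low-retention tip. Vortexing breaks bundles.
3. Count every bundle in the drop under dark field or phase contrast. Multiply by 256 for eupyrene sperm, after confirming that figure for your species.
4. Rinse everything into a known volume, typically 1 to 5 mL, with 0.05% Tween 20, and rock for 10 minutes.
5. Dry six 10 µL spots, remixing before each. Fix in methanol, stain with 1 µg/mL DAPI, and count the apyrene sperm, which lack nuclei, under phase contrast.

If spots vary by more than about 15%, mix longer, and dilute further if sperm overlap.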